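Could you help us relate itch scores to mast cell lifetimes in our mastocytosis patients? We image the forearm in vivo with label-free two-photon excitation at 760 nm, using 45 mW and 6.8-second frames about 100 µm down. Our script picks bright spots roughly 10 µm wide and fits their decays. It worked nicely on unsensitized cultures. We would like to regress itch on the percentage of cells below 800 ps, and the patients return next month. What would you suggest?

Secure that percentage first, because your script probably misses long-lifetime cells. Living dermis reverses the culture brightness order, leaving short-lifetime cells about two and a half times brighter and easier to pick. At the return visits, keep your power and compare both groups at equal depth. Multiply 6.8 seconds by the photons your fit needs divided by the long-lifetime cells' binned count. Lower the spot threshold, and inspect faint, round cells in collagen gaps. If the short-lifetime percentage falls in the same fields, run your regression on the new counts and same-day itch scores.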